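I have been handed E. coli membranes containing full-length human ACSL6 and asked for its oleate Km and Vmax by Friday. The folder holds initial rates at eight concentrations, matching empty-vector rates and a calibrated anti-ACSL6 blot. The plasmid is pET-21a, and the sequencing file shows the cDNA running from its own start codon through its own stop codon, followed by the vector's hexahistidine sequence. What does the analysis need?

I would worry if residues were added to the C-terminus, which can make ACSL6 about tenfold slower than an N-terminally tagged version while leaving respectable curves. Here, though, translation stops before the histidines. My enzyme is untagged, so I have nothing to reclone.

I will subtract the empty-vector rates, divide by ACSL6 amount and fit the Michaelis–Menten equation as usual. Laboratories disagree about the tag penalty, so if I quote anyone else's value, I will check their construct and whether they had an untagged control.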